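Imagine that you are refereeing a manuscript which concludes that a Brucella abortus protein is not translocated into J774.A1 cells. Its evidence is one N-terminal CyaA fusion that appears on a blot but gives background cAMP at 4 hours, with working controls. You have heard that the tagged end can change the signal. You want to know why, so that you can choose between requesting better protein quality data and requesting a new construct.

Question 1. Why does the reporter's position change the signal?

The cause is unknown. Position might affect delivery itself, or the poorer fusion might be less abundant, partly degraded or less active. The effect itself is clear for two TIR-domain effectors: BtpA reads efficiently only with C-terminal CyaA, which reduces the signal from BtpB.

Question 2. Would better quality data on the existing fusion be enough?

No. They could reveal a defective fusion, but an intact, active one would leave open the possibility that position affects delivery. The negative would remain inconclusive. Testing the other end helps whichever explanation is right.

Question 3. What should you request?

Request the C-terminal fusion in the same backbone, with expression confirmed and both orientations assayed in wild type and a secretion mutant. A signal above background that clearly falls in the mutant would support delivery. If both are negative, ask for blots and calmodulin-stimulated cyclase activity in bacterial lysate, with faulty fusions repaired and retested. If both prove intact and active, accept the wording "translocation not detected at 4 hours."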